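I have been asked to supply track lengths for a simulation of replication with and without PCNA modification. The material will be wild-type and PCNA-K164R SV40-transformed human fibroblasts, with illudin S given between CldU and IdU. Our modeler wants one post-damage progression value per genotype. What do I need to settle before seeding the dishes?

I need to settle when "post-damage" is. In at least one line like ours, the mutant looks almost normal immediately after this drug, yet has significantly shortened tracks 3 h after washout, while wild type does not. An immediate pulse would risk giving the model two nearly identical genotypes. I will use 25 µM CldU for 30 min, 50 ng/ml illudin S for 1 h, 3 h without drug, then 250 µM IdU for 30 min, with vehicle controls. I will measure the colors whether or not they meet, and hand over values marked as 3 h after washout.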